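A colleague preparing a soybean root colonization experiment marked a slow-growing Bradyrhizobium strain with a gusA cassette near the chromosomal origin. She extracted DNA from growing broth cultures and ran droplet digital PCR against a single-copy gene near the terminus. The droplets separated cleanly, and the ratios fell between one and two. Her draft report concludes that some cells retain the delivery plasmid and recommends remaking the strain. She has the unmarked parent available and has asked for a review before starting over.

The strain should not be remade on this evidence. A growing population contains partly replicated chromosomes, in which the cassette has been copied and the terminus has not. A correct single insertion can therefore read around 1.5.

Slow growth does not rule this out. In steady exponential growth, the expected ratio is 2^[(C/τ)(x_reference − x_insert)], where C is replication time, τ is doubling time, and x runs from 0 at the origin to 1 at the terminus. If replication is also slow, C/τ stays large, even at doubling times near two days. A fork speed taken from E. coli would not settle the matter.

The essential change is a new reference. She should pick a single-copy gene within about 10 kb of the cassette, outside the homology arms and absent from the plasmid, and duplex it with gusA. For each channel, she should calculate λ = −ln(negative droplets/total droplets), then report λ_gusA/λ_neighbor.

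Next, she should harvest replicate parent cultures at the same growth stage and measure the native insertion site against that neighbor. This sets the single-copy range. About 1.0–1.2 is a provisional expectation, with more scatter if template is scarce.

She should also measure neighbor/terminus in both strains. The parent has no plasmid, so an elevated ratio there cannot come from one. Her original ratios can be rescued by dividing each by neighbor/terminus from the same extract. A fixed factor is unsafe because harvests may differ, and simply aging the cultures may not remove the bias.

A gusA/neighbor ratio near 1, with similarly raised neighbor/terminus ratios in both strains, would support one copy. A ratio reproducibly above baseline would justify testing for backbone and additional insertions. Either way, she should confirm the locus by spanning PCR or sequencing. Replication remains only a likely explanation in this strain, and these controls are how she can check it.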